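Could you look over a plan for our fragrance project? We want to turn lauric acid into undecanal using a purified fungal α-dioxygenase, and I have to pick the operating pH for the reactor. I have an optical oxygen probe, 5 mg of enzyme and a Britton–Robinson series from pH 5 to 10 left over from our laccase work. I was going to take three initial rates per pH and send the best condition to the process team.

Your Britton–Robinson series contains phosphate, which can sharply reduce the activity of isolated α-dioxygenases. The loss need not be equal in every bottle, so your winning pH might simply be where inhibition is mildest. You could hand the process team a needlessly tight specification and an inflated enzyme requirement.

Replace the series with 0.1 M acetate at pH 5 and 6, 0.1 M Tris–HCl at 7, 8 and 9, and 0.1 M glycine–NaOH at 9 and 10, all adjusted at working temperature. Don't substitute HEPES, MOPS or PIPES, as they may inhibit too.

Collect your triplicates with fixed lauric acid and 1% Triton X-100, reading the starting and final pH. Give each buffer its own line on the graph. A gap between Tris and glycine at pH 9 means that buffer choice matters for the reactor as well. Weak activity in acid may partly reflect poor substrate solubility.

The warning comes from only a few enzymes, and yours may differ. If your old series matches the single buffers in absolute rate throughout the range, you can keep using it.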